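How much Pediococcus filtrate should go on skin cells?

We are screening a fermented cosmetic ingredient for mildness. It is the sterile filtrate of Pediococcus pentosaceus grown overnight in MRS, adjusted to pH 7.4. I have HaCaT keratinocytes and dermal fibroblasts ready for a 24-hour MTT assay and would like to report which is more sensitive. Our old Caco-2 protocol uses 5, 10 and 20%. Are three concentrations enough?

You need a wider range, mostly downwards, because all three could be measuring MRS. Tolerance of plain broth can differ tenfold: about 3% can halve the MTT signal of bronchial BEAS-2B cells in a day, while H69 cholangiocytes need around 30%. Those rough values rest on little evidence and cannot predict skin cells, so measure yours.

Run sterile MRS at pH 7.4 beside your filtrate on both cell types, under your final assay conditions. Start at 4% (80 µL plus 1,920 µL of medium) and halve down to 0.0625%. Go up towards 40% if the cells prove tolerant.

Express each well as 100 × (treated − blank)/(untreated − blank), and find the highest broth dose that keeps each cell type near 90%. Compare keratinocytes with fibroblasts only within the lower of those limits, using filtrate viability divided by broth viability at the same dose.

Above that limit, even a matched control will not help once broth has wiped out most of the signal. If filtrate and broth curves coincide, you have shown no extra toxicity from fermentation.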